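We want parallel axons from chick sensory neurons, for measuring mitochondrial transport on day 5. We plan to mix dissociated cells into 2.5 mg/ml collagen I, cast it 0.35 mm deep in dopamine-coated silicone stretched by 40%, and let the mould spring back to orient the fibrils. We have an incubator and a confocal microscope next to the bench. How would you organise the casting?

Oxygen supply is the usual fear in three-dimensional culture, but so shallow a gel leaves little distance for diffusion. I would think harder about changing the shape of a material that is solidifying with living things inside it. A liquid flows around its contents, whereas a connected solid can pass the load on to them, and the injury may take days to show.

Your mould supplies that load. If it recoils after setting, it will probably stress the neurons, and you could reach day 5 with few axons to film.

Embryonic hippocampal neurons mostly die within three days when a 50% stretch is released after setting, despite looking alive at two hours. They survive the same strain released early. For chick cells at 40%, harm is only a suspicion, but I would release while the collagen is still partly liquid. Load it ice-cold, wait about five minutes at room temperature, release, and then give it 30 minutes at 37 °C before adding medium. Use labelled collagen to find the earliest release that aligns well, and compare live/dead staining and metabolic activity with unstretched gels on day 3.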